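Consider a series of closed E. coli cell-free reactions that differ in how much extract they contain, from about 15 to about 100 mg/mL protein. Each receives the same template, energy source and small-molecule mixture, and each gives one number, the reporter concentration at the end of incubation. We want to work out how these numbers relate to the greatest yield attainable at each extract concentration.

Write yield as Y(E, N), where E is extract protein and N is NTP concentration. At fixed E, yield rises with N, levels off and can then fall. Call the best level N*(E).

The standard mixture supplies N₀, comprising 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. The series therefore measures Y(E, N₀), whereas we want Y(E, N*(E)). These agree only while N₀ is near the optimum.

Empirically, N* increases with E. Nucleotide consumption and ATP's effect on protein solubility may contribute, but the cause is unsettled. As E grows, N₀ falls further short, and absolute yield can drop severalfold. No single larger N solves this, because it overshoots in dilute extract and inhibits it.

It follows that we must maximize separately at each E. Measure N₀, 2N₀ and 3N₀, proceeding toward 6N₀ if yield still increases. Then reoptimize magnesium, since each N₀ adds about 3.3 mM of chelating nucleotide. Near 80 mg/mL, expect 2N₀ to 3N₀ to restore much of the dilute yield. The data are too limited to supply a general formula for N*, so locate it experimentally for your extract.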